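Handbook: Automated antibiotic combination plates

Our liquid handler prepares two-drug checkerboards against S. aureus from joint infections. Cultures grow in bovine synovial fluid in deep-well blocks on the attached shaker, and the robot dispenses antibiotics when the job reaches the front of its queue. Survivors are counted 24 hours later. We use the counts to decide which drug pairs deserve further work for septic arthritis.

A hurried screen could credit a drug pair for a difference caused by queue position. Blocks dosed later hold larger aggregates, which may respond differently.

1. Start blocks at 10^5 CFU/ml, 37°C and 200 rpm. Fixed conditions make aggregate growth easier to predict.
2. Pilot every isolate and fluid lot in these blocks, by eye and by SYTO 9 confocal imaging. Typical times are six hours for 5–30 µm aggregates and nine for visible clumps, but results elsewhere are mixed, so check from the first hour.
3. Reserve two dispensing slots from the pilot, one for each size. Both forms occur in infected joints.
4. Confirm size before releasing each job. The early block needs most cells in 5–30 µm aggregates and no visible clumps, so restart it with less incubation if it has clumped. The late block needs visible clumps.
5. Disperse and count spare wells at dosing, and disperse treated wells before plating. An intact aggregate yields only one colony.
6. Rank pairs within each size. A pair that succeeds against microscopic aggregates cannot be assumed to work against clumps.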